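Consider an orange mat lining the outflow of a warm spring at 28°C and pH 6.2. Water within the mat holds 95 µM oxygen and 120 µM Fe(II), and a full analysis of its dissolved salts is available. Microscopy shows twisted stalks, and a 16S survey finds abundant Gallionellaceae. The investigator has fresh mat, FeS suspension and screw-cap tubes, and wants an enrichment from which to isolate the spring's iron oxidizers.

A hasty enrichment would select for the wrong habitat. Semisolid overlays supply too little oxygen and iron, while in liquid, cells sink with their oxides onto nearly anoxic FeS. Give them somewhere else to land. Set a slanted FeS plug on a plain agarose base, leaving an FeS-free shelf beside it. Add liquid medium matching the spring's major ions, and begin with air above. Measure oxygen and Fe(II) at the shelf in uninoculated tubes, adjusting plug size or liquid depth toward field values. Because few sites have been tested, compare your enrichment with the mat.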